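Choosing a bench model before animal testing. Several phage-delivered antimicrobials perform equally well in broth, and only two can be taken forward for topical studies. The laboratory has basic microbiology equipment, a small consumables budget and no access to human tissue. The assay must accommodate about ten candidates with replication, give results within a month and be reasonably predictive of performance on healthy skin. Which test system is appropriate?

Use ex vivo pig ear skin with its surface exposed to air. It is cheap, resembles human skin and tests candidates under the dry, nutrient-poor conditions that broth hides.

1. Obtain unscalded ears from an abattoir. Rinse, clip and cut 10 mm pieces, freezing spare skin at −20 °C. Wipe with 70% ethanol, rinse and dry.
2. Set the pieces on saline-moistened filter paper or plain agar at 32 °C, keeping the top dry. Use vented dishes, since submersion or saturated air can flatter phage performance.
3. Apply about 10⁶ washed CFU in 10 µL and allow two to four hours to establish. A selectable strain or selective agar helps exclude resident flora.
4. Dose at equal particle numbers, starting near 10⁸ in 10 µL mixed into about 40 µL of preservative-free hydrogel. Plain liquid dries in minutes and can make good candidates look inactive, probably because bacteria need moisture to express a payload such as Cas9. Include gel-only, non-targeting (also in gel) and chlorhexidine controls.
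5. Harvest separate pieces at 6 and 24 hours by vortexing in cold buffer, with neutralizer for chlorhexidine. Pellet and wash the cells before spot plating. Also add phage to untreated skin immediately before recovery, to reveal any killing during processing.

Spend the first week confirming stable recovery from untreated skin and phage activity in the gel. Gel may not help every system, so compare it with buffer for one or two candidates. Over the next two weeks, run all ten candidates in triplicate on skin from three pigs, about 80 pieces per run, with every candidate represented on each pig. Use the last week to retest the best three or four at a tenfold lower dose and against bacteria established overnight. Advance the two with the most consistent log reductions.

If the gel dries in less time than killing takes in broth, or nothing works, use more gel or cover every group with film, and plan the animal dosing to match. If pig skin is unavailable, membrane filters on nutrient-poor agar give a rough ranking, although they stay moist and lack follicles and skin lipids. Reconstructed human epidermis is better for irritation and host responses, but is too costly for this screen.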